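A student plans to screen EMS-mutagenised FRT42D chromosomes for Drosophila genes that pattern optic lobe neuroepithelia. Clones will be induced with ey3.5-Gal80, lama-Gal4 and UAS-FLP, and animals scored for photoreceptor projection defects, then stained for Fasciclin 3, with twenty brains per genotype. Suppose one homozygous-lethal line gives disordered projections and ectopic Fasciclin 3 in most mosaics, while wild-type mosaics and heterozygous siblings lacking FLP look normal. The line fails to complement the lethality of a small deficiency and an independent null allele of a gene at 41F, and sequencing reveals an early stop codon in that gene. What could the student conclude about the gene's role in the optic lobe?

Let's draw chromosome arm 2R as a dividing neuroepithelial cell has it: the centromere, then 41F, then the FRT at 42D, then the rest of the arm. The cell starts heterozygous, replicates its DNA and makes FLP, which exchanges chromatids at the FRT. After division, a daughter can be homozygous for everything distal to 42D. But 41F stays with its original centromere, so that daughter still has one stop-codon allele and one wild-type allele. As it grows and patterns the lobe, it keeps making the gene's product, just like its neighbours.

Could that single mutant copy cause the defect? The siblings lacking FLP have the same dose and look normal, so it isn't sufficient. Nor does FLP alone explain it, since wild-type mosaics are normal. Rare chromosome loss or recombination nearer the centromere could expose the allele, but hardly in most animals.

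What has changed for our cell is that every EMS lesion distal to 42D is now homozygous. That covers most of the arm, where additional hits are quite likely. The failed complementation and the stop codon show convincingly that the line carries a lethal allele of the 41F gene, but those crosses test survival of the whole animal and don't connect it to the clone phenotype.

So we can conclude nothing yet about this gene's role in the optic lobe. The projection defects and ectopic Fasciclin 3 most likely come from a second mutation distal to 42D. We should recombine away the 41F lesion, confirm that the mosaic phenotype persists, and map it by recombination, sequencing and distal deficiencies. Putting the independent null on FRT42D would fail for the same positional reason. To test the 41F gene itself, we need tissue-specific RNAi or CRISPR, or clones that lose a rescuing transgene in a null background.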